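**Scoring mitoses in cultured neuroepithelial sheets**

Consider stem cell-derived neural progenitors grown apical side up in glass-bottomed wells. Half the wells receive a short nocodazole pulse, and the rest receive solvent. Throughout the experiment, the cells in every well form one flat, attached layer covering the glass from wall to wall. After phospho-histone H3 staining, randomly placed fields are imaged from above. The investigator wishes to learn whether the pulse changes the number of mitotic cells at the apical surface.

A density comparison depends on the surface staying the same size. In a free explant, microtubule loss can thin the tissue and extend its apical edge by about a quarter, reducing mitoses per length by about a fifth. There, one measures the expansion and multiplies treated density by it. The response has not been seen uniformly, so anyone using explants should check by tracing between landmarks.

These sheets, however, already fill a rigid well and remain flat and attached. Their total surface is set by the glass, so expansion cannot dilute the cells. The usual calculation is correct:

1. Code the images and apply one staining threshold to all of them.
2. Count apical positive cells, including those touching the top and left borders and excluding those touching the other two.
3. Divide each well's total count by the area scored.
4. Compare nocodazole with solvent across independent cultures, reporting the difference and its confidence interval.

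A change in density can then be taken at face value as a change in apical mitotic cell number.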